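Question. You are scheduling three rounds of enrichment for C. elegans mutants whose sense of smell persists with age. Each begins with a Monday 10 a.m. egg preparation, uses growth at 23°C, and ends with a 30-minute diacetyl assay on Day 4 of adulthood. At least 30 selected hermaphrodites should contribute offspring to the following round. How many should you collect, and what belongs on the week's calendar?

Model answer. The target is a number of parents, drawn from individuals whose fertility is waning. In that circumstance, the number to collect depends on breeding success, which in turn depends on earlier handling. These worms will be nearly out of self-sperm, so collecting just 30 would narrow the pool at every round and risk discarding real mutants.

The handling must therefore be fixed first. Mating is necessary, and transient FUdR treatment at the onset of adulthood can add to the progeny that mating yields, despite the drug's usual job of preventing them. Its mechanism is unknown, and the evidence is too sparse to supply a dependable figure.

Run a wild-type pilot crossing pulse or no pulse with males or no males, and score brood sizes and the fraction breeding from Day 4. If that fraction is f for pulsed, mated animals, collect 30/f, plus a margin for mutagenized worms.

On Wednesday at 10 a.m., start 25 µM FUdR. On Thursday at 10 a.m., wash onto seeded, drug-free plates. On Sunday at 10 a.m., select without azide and add unmutagenized males timed to be Day 1 adults.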